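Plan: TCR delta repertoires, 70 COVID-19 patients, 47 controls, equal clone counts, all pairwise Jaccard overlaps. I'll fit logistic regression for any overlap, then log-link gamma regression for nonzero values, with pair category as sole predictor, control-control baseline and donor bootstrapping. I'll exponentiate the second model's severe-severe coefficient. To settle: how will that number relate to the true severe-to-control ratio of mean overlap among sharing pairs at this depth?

The first thing to consider is whether the gamma assumption could drive the result. Nonzero Jaccard values are discrete and skewed, so they will not be truly gamma distributed. However, with pair category as the only predictor, each category has its own free mean, and the fitting equations set that mean to the category's arithmetic average. The shape parameter drops out. A wrong distribution could distort the model's own standard errors, but you are using a donor bootstrap instead. A regression on logged overlaps would compare geometric means and could disagree, but that is a different quantity.

Next is the floor on overlap. With N clones per donor, one shared clone gives about 1/(2N), or roughly 0.0005 for an illustrative 1,000 clones. If most sharing pairs share only one or two clones, both means sit near that floor, and their ratio can be close to one even when the probability of sharing differs greatly. That would matter for a claim about overall or full-depth overlap. Your target is explicitly sharing pairs at this depth, so the floor is part of the true value too.

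Finally, the 47 controls give 1,081 pairs, and 30 severe patients, say, would give 435, but the independent information comes from tens of donors. A few highly public repertoires could move the estimate appreciably. This mainly widens the interval, and the small-sample bias of the ratio should be minor beside that uncertainty unless very few donors share. When resampling donors, exclude pairs made of two copies of the same person, whose overlap of one would swamp the real values.

The exponentiated coefficient will equal the observed mean nonzero severe-severe overlap divided by the mean nonzero control-control overlap. It is therefore a consistent, approximately unbiased estimate of the ratio you want, differing from it by sampling error that your donor bootstrap is designed to capture.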